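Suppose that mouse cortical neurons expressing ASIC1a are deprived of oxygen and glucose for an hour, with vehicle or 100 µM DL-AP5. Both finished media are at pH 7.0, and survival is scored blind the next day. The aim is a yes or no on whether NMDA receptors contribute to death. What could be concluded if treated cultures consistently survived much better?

This design reads a target's role from one blocker, which can mislead if the drug also alters another route to the same outcome. Such a route exists here. The racemate's L-isomer potentiates the acid-sensing channel ASIC1a near pH 7.0, and even clean blockers can raise glutamate and worsen ASIC-dependent death. A failure to protect would thus call for pure D-AP5 and an ASIC control.

Both effects, however, push towards more death. They might shrink a benefit, but cannot manufacture one, and its size is not being asked for. Better survival can therefore be read in the ordinary way, with no additional groups: NMDA receptors contribute to death under these conditions.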